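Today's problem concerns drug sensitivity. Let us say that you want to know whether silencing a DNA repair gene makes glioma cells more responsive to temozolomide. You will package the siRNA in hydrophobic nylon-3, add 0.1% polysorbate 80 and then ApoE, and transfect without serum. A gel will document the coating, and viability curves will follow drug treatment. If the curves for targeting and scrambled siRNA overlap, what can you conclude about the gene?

You can conclude nothing, because that precoat leaves uptake as low as if you had added naked siRNA. And your handsome ApoE band? Polysorbate makes it darker even as it stops delivery.

So rebuild the experiment without the surfactant. Give polymer and RNA thirty minutes together in 10 mM HEPES, pH 7.2, at an amine-to-phosphate ratio of five. Put ApoE straight in, at 12.5 micrograms per millilitre, for an hour at room temperature. Your cells get fifty picomoles of labelled siRNA per well of a 24-well plate, serum-free, for 24 hours.

Now ask two questions. Did it get in? Quench with trypan blue and compare it by cytometry with naked siRNA and uncoated complexes. Did the message fall? Compare it with scrambled siRNA. Expect uncoated nylon-3 to remove only about a third, and ApoE perhaps somewhat more, so even then a negative drug result needs care.

Start the temozolomide work only after confirming knockdown, and include ApoE only if it deepens that knockdown.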